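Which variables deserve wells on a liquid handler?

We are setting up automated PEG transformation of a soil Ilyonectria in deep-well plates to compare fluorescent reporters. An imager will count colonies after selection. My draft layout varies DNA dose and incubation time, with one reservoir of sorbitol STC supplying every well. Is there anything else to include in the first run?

Give the sugar its own reservoirs, or every well could fail for the same reason. Supply mannitol, sorbitol and sucrose STC at 200 g/L, each with matching 20%, 40% and 60% PEG4000 solutions. Assign three wells per pairing, with identical cells, DNA and agar. Rank them by transformants, since regeneration can point to the wrong sugar. For this genus, expect mannitol with 40% PEG to lead, possibly by tens of times, though few isolates have been examined. Nearly saturated mannitol is awkward on a robot, so dissolve it warm and inspect the tips for crystals.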